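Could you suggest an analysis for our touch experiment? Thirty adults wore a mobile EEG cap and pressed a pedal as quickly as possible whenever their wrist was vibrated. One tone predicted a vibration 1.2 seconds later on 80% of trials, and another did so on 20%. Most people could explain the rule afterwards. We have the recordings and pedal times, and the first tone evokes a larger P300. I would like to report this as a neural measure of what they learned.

People who know a rule act on it only some of the time, and your larger P300 may come from the trials on which they got ready. Two comparisons will test this.

Take tones followed by detected vibrations, separating early from late trials and people who could explain the rule from the rest. Measure parieto-occipital amplitude at 300–600 ms.

First, within each person, pair every 20% trial with an unused 80% trial whose pedal time is within 5 ms, choosing the nearest in the session. Average the 80% minus 20% amplitudes, then repeat at 10 and 15 ms. Check that the paired times balance and who supplies the pairs.

Second, within each person's 80% trials, subtract the mean amplitude of the slowest third from that of the fastest third.

Compare both with your original difference, bootstrapping participants for confidence intervals. If the first vanishes and the second resembles the original, report cue use. If the first survives every tolerance, you have support for sensitivity beyond speed. Findings differ between labs, so check this with your tones before choosing either label.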